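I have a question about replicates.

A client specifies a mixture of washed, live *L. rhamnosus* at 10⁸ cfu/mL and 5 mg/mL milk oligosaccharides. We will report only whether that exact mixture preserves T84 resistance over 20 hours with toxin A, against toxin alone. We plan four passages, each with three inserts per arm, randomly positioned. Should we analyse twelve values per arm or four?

**Reply**

Plate-edge effects are the usual worry, but random positions keep them from favouring either arm.

A heavy dose of a multiplying organism does catch my eye, since it can leave a growth-promoting partner nothing to add. Perhaps partly for that reason, this pair protects best near 10⁵ cfu/mL and fails above 10⁷. Anyone asking whether the ingredients can cooperate needs a tenfold titration under challenge.

You, however, are reporting on one specified mixture. If its inoculum abolishes protection, that is a true result for that mixture, and lower doses couldn't change it.

Run it at 10⁸ as planned, with no dose series. Express each insert's final resistance as a fraction of baseline, average the three inserts, and compare the four paired passage means, reporting the difference with its confidence interval.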